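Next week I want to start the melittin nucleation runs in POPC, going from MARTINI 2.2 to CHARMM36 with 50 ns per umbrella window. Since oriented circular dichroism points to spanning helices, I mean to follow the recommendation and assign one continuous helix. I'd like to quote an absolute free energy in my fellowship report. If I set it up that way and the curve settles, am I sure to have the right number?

If I quoted that curve straight away, I would be mistaking a sensible default for a verified answer. The windows won't erase my starting structures. An imposed helix might simply persist and make the pore too cheap, and qualitative agreement with the spectra doesn't validate an energy. A settled curve is no help either, since the crystal-derived kinked assignment also looks converged while lying about 25 kJ/mol higher in cholesterol-free POPC.

Other groups don't all get the same result, so I need to measure the gap myself. I'll keep the helix, using 60° proper dihedrals at 400 kJ/mol from one end of the backbone to the other. Alongside it I'll build the kinked version by the same procedure, with three independent replicas apiece. Once they are backmapped and have run for 50 ns, I'll count the peptides in each pore and note their shapes. Even if they look alike, I need both profiles, because the route to the open pore contributes too.

If they agree within replica error, I'll quote the helix. Otherwise both numbers go in the report, described as dependent on preparation.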